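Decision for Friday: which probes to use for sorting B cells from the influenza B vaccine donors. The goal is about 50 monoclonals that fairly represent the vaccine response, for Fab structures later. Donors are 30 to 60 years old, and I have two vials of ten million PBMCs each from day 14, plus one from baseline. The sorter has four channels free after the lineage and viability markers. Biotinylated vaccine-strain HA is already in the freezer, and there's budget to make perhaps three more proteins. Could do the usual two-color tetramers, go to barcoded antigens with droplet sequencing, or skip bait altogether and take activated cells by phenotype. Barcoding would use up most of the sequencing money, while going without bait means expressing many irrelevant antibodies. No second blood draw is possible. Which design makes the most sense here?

I'd use two-color HA tetramers with index sorting into plates, provided the probe passes a background test. Influenza B HA can bind sialic acid on irrelevant B cells, and the usual influenza A Y98F fix doesn't transfer, because B already has phenylalanine there.

- Before Friday, titrate your HA on spare PBMCs, with and without sialidase treatment and washing. If treatment clears broad staining, use it, since it leaves the HA epitopes intact.
- Otherwise, spend the protein budget on one or two receptor-binding mutants, checked against known antibodies, because they can lose receptor-site clones. Add the other lineage's HA for screening.
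- Use two channels for HA, one for an irrelevant tetramer with matching tags, and one for CD71, which enriches for recently activated cells at day 14.
- Sort one vial first, taking class-switched, double-positive, decoy-negative cells, including dim ones. Keep the second in reserve and use baseline to assess pre-existing clones.
- Sequence a few hundred cells and express about 70, favoring CD71-high cells and sampling across donors and lineages in proportion to abundance.

Barcoding is better if cross-reactivity across many strains is the main question. Bait-free sorting works best on day 7 plasmablasts, but sorting CD71-high, CD21-low cells is your fallback if the probes stay sticky. HA bait will, of course, miss any neuraminidase response.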